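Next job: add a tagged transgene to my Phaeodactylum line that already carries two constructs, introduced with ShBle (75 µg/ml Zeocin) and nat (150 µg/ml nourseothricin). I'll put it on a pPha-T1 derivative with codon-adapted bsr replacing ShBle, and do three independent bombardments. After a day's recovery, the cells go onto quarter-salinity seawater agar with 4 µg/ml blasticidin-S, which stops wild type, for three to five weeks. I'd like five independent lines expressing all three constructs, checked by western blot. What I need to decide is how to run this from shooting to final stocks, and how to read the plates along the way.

Bsr inactivates blasticidin-S by deamination. Could the existing markers protect against it too? ShBle binds bleomycin-family drugs and Nat acetylates streptothricins. Neither recognises blasticidin, so the parent should die like wild type at 4 µg/ml.

Bombard exponentially growing cells in three separate shots, recover for a day without drug, and spread on the quarter-salinity blasticidin plates. Include mock-bombarded parent as the routine negative control. Expect the background to bleach and discrete brown colonies to appear over three to five weeks. With the mock plate clear, count these as bsr transformants.

Pick roughly 20–30 across the three bombardments, recording their origins, because resistance does not guarantee an intact, expressed transgene. Restreak to single colonies on blasticidin, then confirm growth on 75 µg/ml Zeocin and 150 µg/ml nourseothricin. Screen for the new cassette by PCR and blot for all three proteins alongside the parent. Keep five expressing lines from separate original colonies, representing all three shots where possible. Maintain them under selection and cryopreserve early.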